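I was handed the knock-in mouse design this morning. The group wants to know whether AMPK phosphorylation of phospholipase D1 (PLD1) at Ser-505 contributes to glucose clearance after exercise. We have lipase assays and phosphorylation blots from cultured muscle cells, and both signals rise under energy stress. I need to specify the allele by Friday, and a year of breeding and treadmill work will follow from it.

My reflex is S505A, but alanine here reportedly abolishes basal lipase activity. Those mice could show the effects of losing PLD1 activity altogether, which I would misread as losing phosphorylation. Glutamine blocks phosphorylation while preserving resting activity, so I will propose S505Q.

The evidence is thin, so first I will do what any untested site needs and build both. In unstimulated cells at matched expression, I will calculate (mutant − vector)/(wild type − vector) from lipase activities. Only a substitution scoring near one goes into mice, however little it resembles serine.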